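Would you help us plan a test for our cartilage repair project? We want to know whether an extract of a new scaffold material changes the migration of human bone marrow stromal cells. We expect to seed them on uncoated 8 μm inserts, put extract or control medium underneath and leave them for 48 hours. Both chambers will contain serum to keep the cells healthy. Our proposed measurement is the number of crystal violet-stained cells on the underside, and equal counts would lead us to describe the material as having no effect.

Keep the lower plate, because equal underside counts would not support that description by themselves. In long assays with serum in both chambers, human carcinoma cells cross and drop into the lower well. Treatments that weaken their anchoring increase the drop-off, while the underside count can stay flat. Whether non-cancer cells such as yours do this is unsettled, so assume neither way.

At 48 hours, lift out the inserts and stain them as planned. Before removing any medium, examine both control and extract wells under the microscope for settled or floating cells. Nearly empty wells in both groups support using the underside alone. Include the extract wells even when the controls look clean, since a treatment can be what brings the cells down.

Wherever either group shows more than a stray cell, count the floors of both. Remove the medium, fix with 70% ethanol, wash twice with PBS and count eight random fields at 100×, reporting both surfaces across three independent experiments. Put the inspection into your first run, and have the ethanol ready that day.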